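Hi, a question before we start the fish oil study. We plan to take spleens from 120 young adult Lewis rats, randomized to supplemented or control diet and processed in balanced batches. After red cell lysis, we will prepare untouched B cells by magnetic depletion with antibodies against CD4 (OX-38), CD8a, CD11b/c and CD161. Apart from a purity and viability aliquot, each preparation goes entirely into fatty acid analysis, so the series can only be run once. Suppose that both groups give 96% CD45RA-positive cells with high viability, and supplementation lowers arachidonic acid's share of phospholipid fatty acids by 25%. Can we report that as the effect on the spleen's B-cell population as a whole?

Your claim depends on both what remains in the tube and what was removed. The first looks reassuring. With 96% CD45RA-positive cells in both groups, assuming a B-cell-restricted antibody such as OX-33, the contaminants would need an implausibly large lipid contribution or response to create a 25% fall. Randomization and balanced batches deal with processing drift, and high viability argues against differential damage.

Purity cannot tell you whether the recovered B cells are representative, however. You could discard an entire subset and still obtain 96%. The obvious candidates are B cells bearing CD11b/c, but these should be a small minority in young rats. If you lost 5% of the B-cell phospholipid and that fraction did not respond at all, the overall reduction would still be about 24%.

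Losing marginal zone B cells would matter much more. They make up a substantial share of the rat's splenic B cells, and differ from follicular cells in size and activation state, so their lipids need not respond equally. If a third of the material were missing and unresponsive, your 25% would correspond to about 17% overall. I would not expect your antibodies to remove them on conventional lineage assignments, but I am relying on recollection of rat marker patterns, which differ from those of mice, and I cannot vouch for these clones in Lewis spleen. None of your planned measurements would reveal such a loss, and you cannot recover the answer afterwards.

I would therefore run the separation on a couple of spare Lewis spleens before starting, comparing B-cell numbers and marginal zone and follicular proportions in the input, retained and untouched fractions. If the subsets are preserved, go ahead and report the result for splenic B cells as a whole; if not, replace the responsible antibody first. On purity alone, you have a sound result for the recovered cells, with an untested risk in extending it to all of them.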